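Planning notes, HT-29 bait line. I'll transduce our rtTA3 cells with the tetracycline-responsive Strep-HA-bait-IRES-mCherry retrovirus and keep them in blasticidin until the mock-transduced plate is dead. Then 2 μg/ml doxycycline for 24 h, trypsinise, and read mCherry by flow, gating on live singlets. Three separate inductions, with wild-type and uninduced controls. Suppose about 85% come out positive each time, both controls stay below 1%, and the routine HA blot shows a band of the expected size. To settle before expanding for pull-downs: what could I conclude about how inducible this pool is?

Your induced cells differ from the controls in containing doxycycline as well as expressing the construct, so any fluorescence from the drug would not cancel when you set the gate. However, doxycycline is excited mainly by near-UV and violet light. At 2 μg/ml it should contribute almost nothing in the mCherry channel, certainly too little to move 85% of cells across the threshold.

The live gate could also treat the samples unequally if the bait kills or detaches expressing cells. That would make you underestimate the responding fraction, and only slightly: losing a fifth of the responders would turn a true 88% into about 85%. Nothing you describe suggests substantial toxicity.

Finally, mCherry is a proxy for the bait, since the IRES lets the two be translated separately. They do share a transcript, though, and the correctly sized HA band shows that the pool makes full-length bait. A large subpopulation expressing only mCherry would require frequent rearrangement or strong selection against the bait, which is unlikely in a fresh pool selected without induction.

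You could conclude that the pool is reproducibly inducible, with about 85% of live cells switching on the reporter after 24 h in 2 μg/ml doxycycline, little detectable reporter leak, and bait of the expected size. The remaining 15% or so is unsurprising in a selected retroviral pool, where integration sites and rtTA3 levels vary. I would expand it under blasticidin and use the same induction conditions for the pull-downs, with no need to sort or clone first.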